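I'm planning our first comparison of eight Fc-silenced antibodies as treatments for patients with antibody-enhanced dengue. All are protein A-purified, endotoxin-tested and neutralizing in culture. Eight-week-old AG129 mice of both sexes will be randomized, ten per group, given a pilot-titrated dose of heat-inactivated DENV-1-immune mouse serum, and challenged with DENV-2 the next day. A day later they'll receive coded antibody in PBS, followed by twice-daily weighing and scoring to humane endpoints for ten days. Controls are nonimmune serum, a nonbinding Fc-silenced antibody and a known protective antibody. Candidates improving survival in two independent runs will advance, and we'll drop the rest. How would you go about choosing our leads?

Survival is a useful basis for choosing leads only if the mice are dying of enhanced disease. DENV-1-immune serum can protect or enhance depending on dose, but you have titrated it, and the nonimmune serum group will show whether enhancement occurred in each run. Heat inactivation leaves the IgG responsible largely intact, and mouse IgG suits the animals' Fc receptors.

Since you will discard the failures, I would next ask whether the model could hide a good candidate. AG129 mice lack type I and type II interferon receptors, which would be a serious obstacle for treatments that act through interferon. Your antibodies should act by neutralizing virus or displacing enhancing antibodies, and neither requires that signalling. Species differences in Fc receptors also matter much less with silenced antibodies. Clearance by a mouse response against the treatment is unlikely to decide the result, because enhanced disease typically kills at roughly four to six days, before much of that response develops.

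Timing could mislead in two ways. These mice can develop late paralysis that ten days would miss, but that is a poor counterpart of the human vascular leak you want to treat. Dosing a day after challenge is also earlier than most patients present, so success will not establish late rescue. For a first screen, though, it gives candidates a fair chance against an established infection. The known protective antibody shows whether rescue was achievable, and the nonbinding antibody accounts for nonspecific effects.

That leaves the antibodies your candidates must displace. Are they the ones they would meet in a patient? Mice and humans respond to dengue with different mixtures of epitope specificities, and competition depends on where and how tightly each side binds. A candidate could therefore lose against mouse serum yet protect against human serum. Your controls would all behave, and a second run would repeat the misleading failure. I can't tell how many candidates this affects, but dropping them is final.

I would add arms enhanced with human serum from primary infections with a serotype other than DENV-2. Test at least two donors separately, with the same controls, and titrate each serum in mice because the enhancing dose won't carry over. Base elimination on those arms, and use the mouse-serum results only to help rank the leads.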